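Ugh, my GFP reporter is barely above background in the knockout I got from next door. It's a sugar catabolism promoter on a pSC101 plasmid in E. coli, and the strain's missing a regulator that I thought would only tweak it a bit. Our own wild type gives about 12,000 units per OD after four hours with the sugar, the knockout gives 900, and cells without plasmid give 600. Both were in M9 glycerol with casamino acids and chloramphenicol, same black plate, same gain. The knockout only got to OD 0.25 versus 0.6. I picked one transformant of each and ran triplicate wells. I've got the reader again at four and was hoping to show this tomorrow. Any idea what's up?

My first bet is strain background, since next door's parent may differ from your wild type. Ask for the genotype now: Keio strains, for example, can't catabolise arabinose, rhamnose or lactose, which could explain the lower OD and alter induction.

- For four o'clock, run both strains with and without sugar, adding other knockout colonies in case yours is a dud.
- Read overnight and compare at matched OD, since slow growth may just delay induction.
- Borrow their parent and transform it today. If it's also dim, blame the background. If it's bright, the effect may be real, so complement it, in their strain or after transducing the deletion into your wild type. If that doesn't rescue it, check from their construction primers whether the deletion clips a neighbouring gene or promoter needed to import or process the sugar.

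Tomorrow, show it as preliminary, with one transformant each and the parent control pending.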